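When does a second negative tell me anything new? I've been reading about TMEM16A channels with damaged calcium sites. They can ignore both calcium and its chemical relative strontium, and so seem absent. Yet cadmium opens them, possibly because it needs fewer binding contacts.

Likewise, antibody-based mapping of a protein on DNA can overlook sites near gene starts, possibly because other machinery is in the way. A second antibody-based map tends to have the same holes. Each time, the backup inherits the original's weakness.

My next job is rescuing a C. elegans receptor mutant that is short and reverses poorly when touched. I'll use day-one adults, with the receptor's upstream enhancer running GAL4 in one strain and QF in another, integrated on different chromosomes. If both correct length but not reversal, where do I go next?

My backup also retains part of the original, and would retain its faults. QF is my strontium, or my second map, since the enhancer hasn't changed. I might wrongly decide that reversal needs other neurons.

In flies, a gene's own enhancer fragment can itself impair a behaviour and conceal its rescue while shape recovers. For worms that is only a suspicion. I'll check by scoring both traits in wild-type animals carrying each driver without an effector, at the rescue dosage, beside matched driver-free worms. My cadmium will be an unrelated enhancer, verified to cover these neurons and do no harm alone. Unlike cadmium, it can't just be added last: I must repeat the rescue in worms free of the first drivers.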